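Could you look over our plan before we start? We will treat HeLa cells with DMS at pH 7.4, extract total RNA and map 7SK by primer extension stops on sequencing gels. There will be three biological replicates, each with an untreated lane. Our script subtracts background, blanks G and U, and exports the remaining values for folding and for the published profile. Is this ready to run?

Nearly, but your script decides which signals count from the sequence alone, and your material was made by a cell.

Cells chemically alter some residues in ways that ordinary sequencing doesn't show. An altered residue need not react like its parent, so a filter based on the parent's chemistry can delete real information.

Here the residue is pseudouridine, which is read as U but appears to react more readily with DMS. Your script would erase any such bands, and you would lose a clue to where 7SK is modified. The mechanism is unsettled and results from other labs are mixed, so test this on your own RNA.

Reproducible U stops may mark pseudouridines, so record every U and G stop above the untreated control and show them separately in the profile. Enter them as missing only in the folding input. Before calling any reactive U structural, incubate about 30 micrograms of total RNA, unexposed to DMS, with 0.17 M CMCT in urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. Precipitate, then incubate for four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4. Map the stops beside a control lacking CMCT. A uridine positive in both assays is probably an accessible pseudouridine.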